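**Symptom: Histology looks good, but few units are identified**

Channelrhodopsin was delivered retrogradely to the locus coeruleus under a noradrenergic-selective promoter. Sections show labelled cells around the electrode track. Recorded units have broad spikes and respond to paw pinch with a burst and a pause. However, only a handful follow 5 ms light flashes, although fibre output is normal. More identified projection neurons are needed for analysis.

**Likely cause:** The flashes end before weakly expressing cells reach threshold. Retrograde labelling yields small photocurrents, and these membranes charge slowly. Short-pulse criteria can miss something like a third to a half of the units that light excites.

**Remedy:** Retest with 1 s pulses at roughly 20 mW, repeated ten to twenty times with 15–20 s for recovery. Run a paired permutation test on counts during and immediately before the light, using equal windows. A consistent increase at p < 0.01, with evoked spikes shaped like spontaneous ones, earns a tag. Settle the settings in a pilot.

Keep that tag however poor the locking. Moving slow units to an ambiguous category recreates the loss, so save that category for bad isolation, erratic responses or uncertain illumination. Synaptic drive is an unlikely explanation, because stimulated noradrenergic cells appear to inhibit the untransduced cells around them.

**Verify:** Supporting data are sparse and laboratories disagree. Confirm by dopamine β-hydroxylase staining that your expression is selective, and return to strict timing if it is not. Collision-test any crucial units.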